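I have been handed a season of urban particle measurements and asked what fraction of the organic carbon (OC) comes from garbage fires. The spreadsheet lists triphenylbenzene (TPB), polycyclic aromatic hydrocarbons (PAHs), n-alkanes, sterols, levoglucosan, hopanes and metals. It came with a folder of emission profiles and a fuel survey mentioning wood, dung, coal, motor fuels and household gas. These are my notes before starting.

I will use chemical mass balance, writing each marker as C_i = Σ_j F_ij S_j, with F the marker-to-OC ratio and S the source's OC.

My first instinct is to discard gas, which has no tracer of its own and probably makes a percent or two of the carbon. But the solver fits markers, and gas can be very PAH-rich. If garbage has to cover one of those PAHs, it needs about S_gas × F_gas/F_garbage of additional OC, potentially far more than I removed. TPB resists only as strongly as its uncertainty allows. The survey says people burn gas, so it stays in my base run. I will judge other minor sources by F_ij S_j/C_i too.

I will fit TPB alongside the PAHs and both odd and even alkanes. The modified pseudo-inverse normalized matrix will tell me what really controls garbage, and I should look especially at benzo[ghi]perylene and the C30 and C32 alkanes.

Collinearity needs checking next. If brick kilns cannot be separated from biomass and I exclude them, I must say their carbon may be unapportioned or counted elsewhere.

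Then I will take out gas, freeze everything else and tabulate all sources. Garbage could go up by around half, and coal could rise too, with R² and χ² nearly still. That expectation rests on little data without known true contributions, so I cannot use it as a correction. I will weigh fuel knowledge and residuals along with the diagnostics. Overpredicted TPB would worry me, and a smaller unexplained remainder would prove nothing.

After that I will change garbage and biomass profiles separately. Smouldering garbage could nearly double my answer, and biomass can move severalfold. Stigmastanol will help me decide about dung.

Lastly, I will plot logged TPB against logged fine-particle antimony, expecting only moderate agreement, and report the base share with its sensitivity range.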